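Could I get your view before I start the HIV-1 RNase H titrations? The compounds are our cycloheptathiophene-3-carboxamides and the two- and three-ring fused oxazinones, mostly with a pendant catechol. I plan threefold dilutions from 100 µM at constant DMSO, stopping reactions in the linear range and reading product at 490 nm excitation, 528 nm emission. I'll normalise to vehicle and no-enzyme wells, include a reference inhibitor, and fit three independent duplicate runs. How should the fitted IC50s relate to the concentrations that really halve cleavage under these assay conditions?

The obvious reading is that each fitted IC50 should be close to the concentration that halves cleavage. You're stopping in the linear range, so product tracks rate, and the vehicle and no-enzyme wells define full and zero activity. Constant DMSO keeps any solvent effect out of the dose response.

What could undo that is light from the compounds themselves, since your no-enzyme wells wouldn't subtract a signal that rises with dose. It would look like extra product, making inhibition seem weaker and pushing the IC50 upwards. At 100 µM, the compound will greatly outnumber the labelled substrate, so I do want to think about whether these structures could contribute.

They would have to absorb appreciably at 490 nm and then emit around 528 nm. That usually takes an extended, dye-like chromophore or a strong donor-acceptor system. The cycloheptane ring is saturated and adds no conjugation, and thiophene carboxamides and small fused oxazinones absorb mainly in the ultraviolet, perhaps tailing into the violet. Catechol itself absorbs near 280 nm, and attaching it to these cores shouldn't carry the band anywhere near 490 nm. Some might glow blue under a UV lamp, but your excitation would barely reach them. The same gap means they should absorb very little of the excitation or emission light. Even if a little catechol oxidises, the resulting quinones are poor emitters beside a fluorescein-type label.

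So I'd run the titrations as planned. The reference inhibitor will show that the assay is behaving, and the three independent runs will give you the uncertainty. Report anything that fails to reach half inhibition as greater than 100 µM. For compounds whose curves span the midpoint, the obvious reading holds: the fitted IC50s should match the concentrations that halve cleavage under your conditions, within ordinary experimental error.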